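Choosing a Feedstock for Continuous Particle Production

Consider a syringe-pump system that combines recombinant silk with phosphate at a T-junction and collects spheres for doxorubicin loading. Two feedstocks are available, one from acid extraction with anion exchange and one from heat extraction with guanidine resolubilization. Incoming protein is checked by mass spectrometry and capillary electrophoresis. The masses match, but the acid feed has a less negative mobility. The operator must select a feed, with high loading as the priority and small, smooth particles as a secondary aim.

Qualify each feed by the particles leaving the mixer. Electrophoresis of the feed describes dissolved protein, whose charge ranking can invert on assembly. Acid-extracted silk never treated with guanidine can produce spheres with about double the negative zeta potential and between one and a half and two times the loading.

Run both feeds at equal concentration and flow, combining one volume with ten of 2 M potassium phosphate, pH 8. Wash the products, measure zeta potential in 10 mM NaCl, and examine them by electron microscopy. Then expose 1 mg overnight to 1 ml of 25 µg/ml doxorubicin, and divide the drug removed from solution by sphere mass. A parallel neutral compound helps distinguish charge from surface area. This check matters because support for the effect is limited to one protein.

If the acid feed wins, use it unchanged. Should smoothness and size become more important, precipitate it with 20% ammonium sulfate, redissolve in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris, pH 7.5. Measure charge and loading afresh, since the treatment's effect on them is unknown.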